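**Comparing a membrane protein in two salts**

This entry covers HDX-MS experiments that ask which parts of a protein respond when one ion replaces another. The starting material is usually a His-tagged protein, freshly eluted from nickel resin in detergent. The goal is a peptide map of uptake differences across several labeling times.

1. Divide the eluate's imidazole and sodium concentrations by the cumulative dilution at equilibration and labeling. Millimolar amounts often remain.
2. Remove imidazole by dialysis or size exclusion into each buffer. This matters most, because an additive that affects only one state survives subtraction even at equal concentrations. For example, imidazole can increase serotonin transporter exchange in K+ yet leave Na+ largely unaffected.
3. Keep detergent and lipids constant and confirm ligand binding, since damaged protein also exchanges differently.
4. To validate dilution or older data, run each ion with and without imidazole added back at carryover levels and matched pH. The evidence rests on one transporter, so each protein needs testing.
5. Calculate bias per peptide and time as the between-ion difference with imidazole minus that without. All four conditions contribute noise, so its standard error is √Σ(s²/n), for standard deviations s and replicate counts n.
6. Assign to the ions only imidazole-free differences that exceed replicate error, ideally at consecutive times. Reproducibility alone cannot establish the cause.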